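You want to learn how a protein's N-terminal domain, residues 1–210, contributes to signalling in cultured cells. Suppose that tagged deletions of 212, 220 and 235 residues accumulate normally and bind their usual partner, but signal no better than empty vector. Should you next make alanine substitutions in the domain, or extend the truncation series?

Model answer: A run of inactive truncations invites caution. Shortened proteins can fail while normally abundant, then regain function with a longer cut, probably because a remnant of the region was interfering.

That explanation requires a remnant, and all three deletions extend past residue 210. The remainder has already been tested alone at several boundaries, and its partner binding is evidence that it folds. The ordinary reading, that signalling requires the domain, is well supported.

Proceed to the substitutions. Replace short runs of conserved residues with alanine in the full-length protein, and measure signalling as a percentage of wild type to locate the positions that matter.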